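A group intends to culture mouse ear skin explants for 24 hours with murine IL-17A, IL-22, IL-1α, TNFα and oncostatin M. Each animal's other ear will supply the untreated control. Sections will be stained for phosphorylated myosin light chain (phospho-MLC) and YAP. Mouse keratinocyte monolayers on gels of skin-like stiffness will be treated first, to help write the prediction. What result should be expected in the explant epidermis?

Variation between animals might seem the chief difficulty, but the paired ears control for it.

The prediction, however, is to be borrowed from a culture that matches the tissue's stiffness without its architecture. Where architecture determines which structures carry a signal, a stimulus can enhance that signal in one arrangement and erode it in another.

The cells on gels all attach to matrix. In the ear, only basal keratinocytes do, and those above are differentiating and attached to each other. If inflammation favours matrix adhesions at the expense of junctions and differentiation, the gels will overstate tissue phospho-MLC, and a true decline could be dismissed as poor explant health.

Human models give grounds for this suspicion. The corresponding cytokines raise phospho-MLC in monolayers at 0.5–50 kPa and lower it in stratified epidermis within 24 hours, for reasons not yet established. Junction disruption and nuclear YAP entry accompany both outcomes. Mouse ear epidermis is thinner, with fewer suprabasal cells, so a decrease is only a provisional expectation.

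To settle it, locate phospho-Ser19 and phospho-Thr18/Ser19 MLC in untreated ears, then compare background-subtracted epidermal intensity within each pair, examining basal and suprabasal cells separately. Confirm stimulation through CCL20 induction. If the human pattern holds, both myosin signals should weaken and continuous cell outlines should break up, even as YAP becomes more nuclear.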